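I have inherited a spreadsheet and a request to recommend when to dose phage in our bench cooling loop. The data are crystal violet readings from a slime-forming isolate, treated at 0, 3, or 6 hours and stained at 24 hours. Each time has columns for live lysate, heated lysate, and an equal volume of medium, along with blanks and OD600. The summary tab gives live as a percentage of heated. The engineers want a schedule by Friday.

If I simply picked the lowest number on that tab, I could recommend a time at which phage adds slime. Heated lysate cannot infect, but it may still promote biofilm. Dividing by it would then shrink any real increase and enlarge any decrease. If its effect varies with dosing time, even the order of the options could be wrong.

So I need to rebuild the summary around the medium wells. For each experiment and dosing time, I will subtract blanks, average the replicates, and compute 100 × (live − medium) / medium. Heated lysate gets its own column, 100 × (heated − medium) / medium. I won't subtract that from the live effect, since I can't assume the two stocks share a background.

Not every lab sees heated stock do this, so I should look at whether heated/medium stays near one in our data.

Then I can choose the time that most consistently lowers biomass relative to medium, and propose confirming it in the loop. Any time that raises staining is out, even if OD600 shows good killing.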